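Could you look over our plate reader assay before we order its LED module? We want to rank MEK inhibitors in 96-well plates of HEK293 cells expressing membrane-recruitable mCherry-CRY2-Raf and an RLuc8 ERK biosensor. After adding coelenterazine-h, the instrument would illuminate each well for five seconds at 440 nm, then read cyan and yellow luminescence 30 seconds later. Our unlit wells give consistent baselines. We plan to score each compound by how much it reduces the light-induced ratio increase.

Order a 490 nm module with a filter that blocks the 440 nm region, and program one 100 ms flash per well.

Your proposed exposure can temporarily depress RLuc8/coelenterazine-h output, especially in the cyan channel, whichever instrument detects it. Recovery takes up to about two minutes, so a reading at 30 seconds could show a raised yellow/cyan ratio even with ERK fully blocked. A complete inhibitor would look partial, and subtracting unlit wells would not fix it.

1. Measure irradiance at the cell layer and try about 55 µW/cm², giving 5.5 µJ/cm² per flash.
2. Image mCherry promptly after test flashes, and keep the weakest dose that dependably produces membrane recruitment.
3. Include flashed wells containing substrate and sensor cells that lack CRY2. Their ratio should not move.
4. Save both channels. Real activation also reduces cyan, so judge any dip against those wells.

These starting values come from HeLa microscopy and may need adjusting. Complete steps 2 and 3 on your reader before ranking compounds.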